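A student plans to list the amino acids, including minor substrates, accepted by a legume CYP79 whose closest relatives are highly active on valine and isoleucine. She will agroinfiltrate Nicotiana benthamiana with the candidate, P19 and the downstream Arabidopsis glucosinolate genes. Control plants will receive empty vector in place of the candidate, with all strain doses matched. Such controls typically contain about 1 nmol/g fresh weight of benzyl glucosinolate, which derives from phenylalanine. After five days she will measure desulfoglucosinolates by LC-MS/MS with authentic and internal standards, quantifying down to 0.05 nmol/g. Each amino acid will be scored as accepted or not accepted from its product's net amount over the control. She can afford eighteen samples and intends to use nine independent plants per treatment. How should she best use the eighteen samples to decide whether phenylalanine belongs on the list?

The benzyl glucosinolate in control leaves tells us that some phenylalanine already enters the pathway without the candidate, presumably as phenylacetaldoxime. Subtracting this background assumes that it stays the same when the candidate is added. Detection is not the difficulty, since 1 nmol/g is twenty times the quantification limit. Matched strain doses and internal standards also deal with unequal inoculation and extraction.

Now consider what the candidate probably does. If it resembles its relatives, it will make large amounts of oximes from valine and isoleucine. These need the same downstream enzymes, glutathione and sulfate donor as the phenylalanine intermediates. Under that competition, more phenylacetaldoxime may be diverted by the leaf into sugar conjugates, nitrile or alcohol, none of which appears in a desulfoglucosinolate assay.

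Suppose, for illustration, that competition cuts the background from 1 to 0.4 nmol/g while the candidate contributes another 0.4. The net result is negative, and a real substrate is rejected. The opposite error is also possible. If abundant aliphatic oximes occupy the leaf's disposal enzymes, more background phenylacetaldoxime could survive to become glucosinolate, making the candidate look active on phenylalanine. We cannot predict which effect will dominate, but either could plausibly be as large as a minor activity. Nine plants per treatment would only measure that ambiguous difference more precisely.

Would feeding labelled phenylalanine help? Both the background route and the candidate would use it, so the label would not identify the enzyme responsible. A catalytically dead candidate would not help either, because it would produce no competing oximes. What control would produce those competing oximes without adding any from phenylalanine? An active CYP79 already shown to use valine and isoleucine, but not phenylalanine, would do so. Comparing it with empty vector would reveal whether the background moves when the pathway is busy, and in which direction.

She should therefore use six plants each for the candidate, empty vector and that enzyme, with the same downstream genes and strain doses. She should check that the two enzymes give similar amounts of valine and isoleucine products, since a weaker competitor might shift the background less. She can then report unsubtracted benzyl glucosinolate for all three treatments side by side.

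A clear excess over both controls would support listing phenylalanine. If the active control loses its background while the candidate retains a clear signal, phenylalanine is a probable minor substrate, even if that signal is no higher than with empty vector. If the candidate cannot be distinguished from the active control, she should record phenylalanine use as not demonstrated under these conditions, without ruling it out.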